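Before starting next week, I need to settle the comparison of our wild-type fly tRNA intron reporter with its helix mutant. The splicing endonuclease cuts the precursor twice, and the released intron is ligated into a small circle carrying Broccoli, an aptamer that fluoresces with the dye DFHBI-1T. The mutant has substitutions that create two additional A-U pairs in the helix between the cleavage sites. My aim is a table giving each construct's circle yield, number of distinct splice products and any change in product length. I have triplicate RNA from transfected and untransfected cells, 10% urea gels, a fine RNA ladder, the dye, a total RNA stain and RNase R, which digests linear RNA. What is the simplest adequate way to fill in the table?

The tempting approach is to read everything from one gel, taking Broccoli intensity as yield, band count as product number and ladder position as length. Each column needs to be considered separately.

Yield should work. Broccoli refolds once urea is washed out, untransfected RNA reveals background, and the total stain corrects for loading. The substitutions lie outside the aptamer, so a large change in brightness is unlikely. RNase R resistance distinguishes circles from precursor and linear intron, while the triplicates indicate how much transfection varies.

Length is harder. Circles migrate anomalously in denaturing polyacrylamide, so even a fine linear ladder cannot size them. Running the mutant beside the wild type could reveal a shift, but would not convert it into nucleotides. Nor does the use of substitutions guarantee unchanged length. The endonuclease is known to position its cuts using precursor structure, so extending this helix could move either cut by a nucleotide or two, or allow several alternatives.

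That possibility also undermines the band count. Circles differing so slightly may run together, and shifting both cuts in the same direction could give different junctions at identical length. RNase R would spare them all. One band at the wild-type position could therefore be recorded as one unchanged product when it is really a mixture. Such miscleavage is only a risk, but it is just what this mutation might cause, and the gel cannot exclude it.

The simplest adequate plan is to use the gel for relative yield and sequencing for the other columns. Quantify the DFHBI-1T signal in untreated lanes against the total stain, using RNase R lanes to identify the circles. From the same RNA, run RT-PCR with outward-facing primers in the shared Broccoli region and submit the products for amplicon sequencing, since a bulk Sanger trace could hide minor species. Count junctions that recur across replicates above the error background, and calculate length changes from the nucleotides gained or lost. Order the primers this week.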